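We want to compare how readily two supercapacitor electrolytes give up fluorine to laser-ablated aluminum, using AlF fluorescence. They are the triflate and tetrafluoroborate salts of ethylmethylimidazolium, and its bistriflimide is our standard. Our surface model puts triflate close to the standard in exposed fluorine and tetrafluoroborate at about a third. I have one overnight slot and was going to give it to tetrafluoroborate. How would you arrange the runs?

Ranking by exposure would give the night to the wrong electrolyte. Expect tetrafluoroborate to roughly match your standard despite its lower exposure, and triflate to be at least ten times weaker despite sharing the standard's CF₃ groups.

Schedule by measured anion response, taking the ratio r to the standard as 0.9–1.3 for tetrafluoroborate and 0.07–0.10 for triflate. Divide the standard's averaging time by r when signal shot noise limits you, or by r² when background does. Triflate gets the night.

These values come from a single instrument, so check them with interleaved standard runs at unchanged fluence.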